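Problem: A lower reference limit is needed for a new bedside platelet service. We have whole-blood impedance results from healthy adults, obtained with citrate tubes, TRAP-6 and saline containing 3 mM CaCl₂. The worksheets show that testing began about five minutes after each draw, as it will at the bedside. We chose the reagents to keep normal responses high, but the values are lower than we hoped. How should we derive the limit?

The telling detail is calcium diluent paired with five-minute-old blood. Calcium boosts rested samples, but this early its TRAP response runs about 30% low, while plain saline has reached its full and apparently greater response. Evidence is limited, so compare both diluents in split donor samples at five and 30 minutes. If saline leads at five, collect new reference values in 154 mM NaCl at that delay and derive the limit from those. Do not rescale the old values. Validate the limit for patients, and keep any established clinical threshold with its original conditions.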